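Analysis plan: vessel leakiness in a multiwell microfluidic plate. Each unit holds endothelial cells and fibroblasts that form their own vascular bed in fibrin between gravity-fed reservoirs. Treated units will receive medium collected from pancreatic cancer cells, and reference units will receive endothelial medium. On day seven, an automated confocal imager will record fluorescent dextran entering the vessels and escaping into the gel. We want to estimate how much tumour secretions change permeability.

Set the treatment at one-third conditioned medium, and confirm that dose by day-seven perfusion in this plate before measuring leakage. At one-half or above, vessels tend to keep sprouting and widening until they fill unreliably. Permeability would then be measurable only in an unrepresentative set of surviving units.

All units will receive complete medium for 24 hours, after which supplemental VEGF and FGF will be omitted. Treatment will begin at 48 hours, with other supplements at their usual final strength.

The dose limit rests on qualitative evidence from one colorectal line, so a preliminary plate will cover zero, one-sixth, one-quarter and one-third, with matched cell-free medium controls. Each will also run with VEGF and FGF retained. Withdrawal is the schedule known to suit one-third, but unconditioned networks can perfuse without it.

A unit passes if 70 kDa dextran crosses its network and the gel remains attached. We will adopt a fraction and schedule that pass consistently while giving wider, more tortuous vessels than controls. The final report will give the proportion of passing units alongside each permeability estimate.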